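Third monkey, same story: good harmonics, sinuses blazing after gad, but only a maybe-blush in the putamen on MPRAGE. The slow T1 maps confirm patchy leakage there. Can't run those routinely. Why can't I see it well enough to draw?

The likeliest culprit is the MPRAGE itself. Your T1 maps show that gadolinium is getting in, but probably only a little. MPRAGE is tuned for gray and white matter contrast, so a small T1 change can give little extra signal against an uneven background, while vessels stay bright. Blazing sinuses only tell you that there is plenty in the blood.

Try a 3D T1-weighted fast spin echo, called SPACE, CUBE or VISTA depending on the vendor. It often shows weak enhancement better and suppresses flowing blood, which helps among the putamen's perforating vessels. Spoiled gradient echo (FLASH) would flatten the background but leave those vessels bright enough to inflate your outline. At 3 T, start with TR about 700 ms, TE about 6.4 ms, an echo train of 20 to 30 and 0.6 to 0.8 mm isotropic voxels, or 0.5 mm if signal allows. Expect roughly six to ten minutes. Use the tightest coil you have, because the second likely problem is small patches being lost to noise or averaged away in large voxels.

Dose and timing come next. If you give 0.1 mmol/kg, ask your vet about 0.2. Inject soon after sonication and, for one session, scan at about 10, 20 and 30 minutes to find the best delay.

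Draw on a percent enhancement map, made from registered scans before and after contrast with identical settings and gain. A threshold about three standard deviations above the untreated putamen's mean is a reasonable start. Set the display window on the putamen too, since automatic windowing can follow the sinuses and flatten a real blush. You can try both on existing data if you have precontrast scans. Inspect each patch in three planes, as slow veins can stay bright even on spin echo.

The spin echo's advantage varies between setups, so check it on yours. On the next monkey, run the spin echo and MPRAGE back to back, with your slow T1 maps once more as the reference. If the spin echo outline matches the maps, make it your routine scan. If it still falls short, use variable flip angle T1 mapping with B1 correction, which typically takes five to ten minutes per map.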